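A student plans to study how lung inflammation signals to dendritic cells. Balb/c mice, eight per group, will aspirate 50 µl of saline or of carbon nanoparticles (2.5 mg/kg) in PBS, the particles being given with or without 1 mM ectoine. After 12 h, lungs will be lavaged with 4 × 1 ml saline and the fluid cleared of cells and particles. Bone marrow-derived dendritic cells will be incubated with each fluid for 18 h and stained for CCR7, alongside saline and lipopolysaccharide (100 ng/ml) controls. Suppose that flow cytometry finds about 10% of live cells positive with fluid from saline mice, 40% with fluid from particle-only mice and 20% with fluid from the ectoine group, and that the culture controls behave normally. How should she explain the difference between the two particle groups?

The dendritic cells never meet the lung or the particles, so the difference has to come from something in the cleared fluid. That could be mediators released by the lung, or something she administered and then washed back out.

Ectoine carryover is the obvious candidate, since it might act directly on the cultured cells. However, 50 µl of a 1 mM solution contains only 50 nmol. Even if all of it stayed in the airspaces for 12 h, the 4 ml lavage would dilute it to about 12.5 µM. Absorption from the lung and dilution into culture medium should bring that down to roughly a few micromolar or less. Ectoine is a compatible solute whose protective effects generally need far higher concentrations, around the millimolar range. It would have to be unexpectedly potent to halve the CCR7-positive fraction here.

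Residual particles, or endotoxin on them, could also stimulate the cells. But both groups receive the same particle dose and both fluids are cleared in the same way, so ectoine would have to change that carryover substantially to produce the gap. There is little reason to expect this.

She should therefore explain the result as ectoine dampening the lung's inflammatory response to the particles, so that the lavage fluid contains less of the soluble activity that induces CCR7. The particle-induced rise falls from 30 percentage points above the saline-mouse level to 10, a reduction of about two thirds in this readout, though not necessarily in mediator concentration. This suggests a weaker signal for dendritic cells to mature and migrate to the draining lymph nodes. Identifying the mediators and showing migration itself would be the next experiments.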